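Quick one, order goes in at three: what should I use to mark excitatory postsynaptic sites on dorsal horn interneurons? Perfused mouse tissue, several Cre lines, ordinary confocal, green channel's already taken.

Order a rabbit anti-Homer1, with a highly cross-adsorbed donkey anti-rabbit Alexa 647. Homer1 gives crisp puncta at most glutamatergic synapses in the dorsal horn and works in ordinary perfused tissue without antigen retrieval. Synaptic Systems and Frontier Institute (Nittobo) are established sources. Check that the datasheet shows staining in fixed mouse sections, and choose another host if you already use a rabbit primary.

For the first run:

1. Use tissue perfused with 4% formaldehyde and postfixed for about two hours, since long fixation weakens synaptic staining. Cut at 50 to 60 µm.
2. Try the primary at 1:500, 1:1000 and 1:2000 in PBS with 0.3% Triton and 5% donkey serum for two to three days at 4°C, then the secondary at 1:500 overnight.
3. Image with a 60x or 63x oil objective, pixels of about 80 nm and 0.3 µm steps. Score puncta within the labelled dendrite or spine in individual planes, because projections create false overlaps.

If red is free, add guinea pig anti-VGLUT2 and a matching Rhodamine Red-X secondary to today's order. An apposed bouton makes a punctum more convincing, though VGLUT2 will miss some inputs, particularly from primary afferents.

The main alternative is PSD-95, which is useful as an independent check but usually needs pepsin treatment in this tissue. GluA2 or a pan-AMPA antibody is better if receptor content is your question, and generally needs pepsin too. Digestion can damage your reporter signal, so I wouldn't start with either.

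Pilot one section from each Cre line before committing the rest, checking for puncta in the labelled cells' own spines. If one line is Grpr, expect Homer1 to undercount, as many synapses on those cells stain faintly even when their neighbours are bright. For that line, inject a Cre-dependent PSD95-tagRFP AAV alongside the cell fill about 18 days before perfusion, and move VGLUT2 to far-red.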